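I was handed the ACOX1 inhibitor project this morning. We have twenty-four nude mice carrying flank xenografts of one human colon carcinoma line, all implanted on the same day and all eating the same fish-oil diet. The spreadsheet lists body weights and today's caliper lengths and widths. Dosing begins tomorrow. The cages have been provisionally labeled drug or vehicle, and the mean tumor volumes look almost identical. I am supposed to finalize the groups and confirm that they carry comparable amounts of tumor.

A caliper reading measures everything in a lump, so it tracks living cancer across groups only when their tumors have similar composition. That can fail after ACOX1 inhibition in fish-oil-fed mice. Cancer cells can disappear while fluid, necrosis and possibly stroma seem to maintain the bulk. The evidence is thin, but in that setting I would judge efficacy from non-necrotic, pan-keratin-positive cells across whole sections.

These mice, however, have not received a dose. They also share a diet, a cell line and an implantation date. Nothing has been done that could make one group's tumors systematically wetter or more necrotic than the other's. Similar volumes can be read in the ordinary way, and calipers are the right tool for the allocation.

Here is what I will do today.

1. I will check the sheet for entry errors and remeasure any doubtful tumors.
2. I will calculate each volume as length × width² / 2, taking the shorter dimension as the width.
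3. I will apply the protocol's enrollment range and health criteria before assigning any animal, and record the reasons for exclusions.
4. I will rank the eligible mice by volume, form consecutive pairs and randomly assign one member of each pair to drug. These assignments will replace the provisional cage labels.
5. I will compare the means and spreads of volume and body weight, and check that treatment is not confounded with cage.
6. I will save the allocation and baseline readings, then schedule regular measurements for growth curves and humane limits.

If the distributions are well matched, I will report that the groups start with comparable tumor burden. That conclusion needs no histology, and dosing can go ahead tomorrow.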